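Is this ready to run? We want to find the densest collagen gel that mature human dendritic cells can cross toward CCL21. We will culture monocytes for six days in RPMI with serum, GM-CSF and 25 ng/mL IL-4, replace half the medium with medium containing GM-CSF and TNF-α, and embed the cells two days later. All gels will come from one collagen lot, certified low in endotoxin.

Endotoxin in the collagen would be the usual objection, but your certified lot answers it. I am more concerned that you switch the cells' instructions by dilution. When a potent signal is merely thinned out, cells can go on obeying it well after you have given them another.

Your half change could leave up to about 12 ng/mL of IL-4, and just 1 ng/mL is enough to hold back the CCR7 induced by TNF-α. Since CCR7 is how the cells sense CCL21, fewer will follow your gradient. You could call a gel impassable when the cells simply had too little drive to cross it.

Change that step before you start, so that maturation proceeds without IL-4. On day six, gather both attached and floating cells, spin them down and discard all the old medium. Give them three generous washes in plain RPMI. Replate in RPMI with 10% serum, using only GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL as cytokines. After 48 hours, stain a sample for CCR7 and embed the rest.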